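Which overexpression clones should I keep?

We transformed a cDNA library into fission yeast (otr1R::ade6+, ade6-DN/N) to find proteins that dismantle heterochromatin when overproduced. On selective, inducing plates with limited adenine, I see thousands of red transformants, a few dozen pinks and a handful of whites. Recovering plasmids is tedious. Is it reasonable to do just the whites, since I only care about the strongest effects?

I would start with the pinks, once you have a reference. Put empty vector into your parent and into clr4∆ carrying ade6-DN/N, and grow both on your inducing plates at the same temperature and for the same time as the candidates. Recover plasmids from transformants that resemble clr4∆.

The expectation that heterochromatin loss gives white colonies fits ade6-m210 strains, where clr4∆ has barely any color. In your background, clr4∆ is visibly pink despite having no H3K9 methylation at all. Going paler than that is no evidence of greater loss.

Near-white colonies can result from disturbed chaperones or RNA polymerase II transcription, for reasons still unknown. They can also arise when misplaced heterochromatin silences ade5 and prevents pigment formation, as can happen in epe1∆. If the whites interest you, use RT-qPCR to see whether their reporter is actually on.

Not every lab sees the same pattern, and your medium may shift the colors, so check it with those controls. Then retransform the recovered plasmids and test H3K9me2 at dg and tlh, since a matching pink only makes a clone a candidate.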